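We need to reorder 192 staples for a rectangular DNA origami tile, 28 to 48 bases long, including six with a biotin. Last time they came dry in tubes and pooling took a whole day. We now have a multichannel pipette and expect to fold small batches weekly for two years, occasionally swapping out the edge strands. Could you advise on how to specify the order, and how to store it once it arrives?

Order them in 96-well plates, already dissolved and normalised to 100 µM in 10 mM Tris, 0.1 mM EDTA, pH 8. Pooling should then take under an hour.

- Choose standard desalting at the smallest scale, usually 10 or 25 nmol, and ask for the full yield. A 50 µL fold at 100 nM per staple uses just 5 pmol of each, so two years needs only about 0.5 nmol.
- Group core and edge staples in separate whole columns to suit the multichannel, with alternative edges on an extra plate. Check the vendor's minimum number of oligos per plate.
- Order the six biotin strands in tubes, HPLC purified, and keep their plain equivalents out of the core pool. Plain versions are useful for controls.

On arrival, mix and spin the plates, then combine 5 to 10 µL per well into separate core and edge pools, keeping a biotin pool too. Each staple's concentration is 100 µM divided by the number pooled, so write that on the tube.

Store the plates foil sealed at −20 °C, and freeze the pools in roughly monthly aliquots, with the current one at 4 °C. Always spin plates before peeling the seal, since droplets on it can contaminate neighbouring wells. If wet shipping is awkward, dry plates normalised to equal nanomoles are nearly as convenient.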